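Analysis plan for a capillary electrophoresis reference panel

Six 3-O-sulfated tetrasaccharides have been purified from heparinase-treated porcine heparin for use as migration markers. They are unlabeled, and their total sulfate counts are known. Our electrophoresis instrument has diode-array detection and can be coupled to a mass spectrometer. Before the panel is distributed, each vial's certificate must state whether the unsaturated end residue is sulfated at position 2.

Each marker will be run with and without Δ4,5 2-O-sulfatase treatment. Conversion to a differently migrating species 79.96 Da lighter will indicate terminal 2-O-sulfation, while no change will suggest a free hydroxyl.

We will also locate each untreated marker's absorbance maximum near 232 nm against sulfated and unsulfated references in the same buffer, expecting 2-O-sulfated ends about 2 nm lower. Certification will require agreement between these measurements.

Survival in Δ4,5-glycuronidase will not establish sulfation. Although a 2-O-sulfate blocks that enzyme, many tetrasaccharides of this class resist without one.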